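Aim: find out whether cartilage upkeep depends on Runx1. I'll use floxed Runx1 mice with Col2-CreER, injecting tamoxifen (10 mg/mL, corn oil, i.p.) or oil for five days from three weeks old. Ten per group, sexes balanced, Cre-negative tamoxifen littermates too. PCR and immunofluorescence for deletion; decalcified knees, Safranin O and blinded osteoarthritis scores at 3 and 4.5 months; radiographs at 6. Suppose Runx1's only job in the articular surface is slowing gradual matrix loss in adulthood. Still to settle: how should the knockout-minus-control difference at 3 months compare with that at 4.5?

The difference should be small at 3 months, possibly undetectable, and larger at 4.5 months, with knockouts showing weaker Safranin O staining and higher osteoarthritis scores.

Deletion will be complete at about four weeks, but a gene that only slows adult matrix loss leaves the surface to form normally. At 3 months the mice have been adults for roughly a month, so little extra loss will have accumulated. Another six weeks gives the faster loss time to show, while controls should still score low. Articular chondrocytes turn over slowly, so the deleted cells will persist.

Could tamoxifen itself produce the gap, given that it affects growing bone? Dosing ends about two months before the first sampling, and the Cre-negative littermates receive the same course, so any lasting effect is shared and drops out when I use them as the main comparison.

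I'll test the genotype-by-age interaction, with each mouse as one observation. Near-identical scores at 3 months would fit the hypothesis, and 4.5 months is the more informative time point.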